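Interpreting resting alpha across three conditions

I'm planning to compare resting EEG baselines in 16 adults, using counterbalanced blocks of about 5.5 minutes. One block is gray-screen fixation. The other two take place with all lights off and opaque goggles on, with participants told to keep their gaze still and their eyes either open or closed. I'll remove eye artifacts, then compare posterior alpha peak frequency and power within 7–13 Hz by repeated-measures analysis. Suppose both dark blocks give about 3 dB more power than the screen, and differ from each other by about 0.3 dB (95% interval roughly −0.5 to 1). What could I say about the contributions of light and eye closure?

The informative detail is the interval between the two dark blocks. It puts the effect of eye closure between roughly an 11% decrease and a 26% increase in power, against a doubling from screen to darkness. That places a useful limit on the effect.

Because the goggles hide the eyelids, you might wonder whether people kept their eyes open during the closed block and erased a real difference. To dilute a true 2 dB effect to 0.3 dB, they would have to do so for roughly 85% of the time across the group, and for about half the time even to reach your upper limit. Keeping the eyes closed for 5.5 minutes is easy, and darkness offers nothing to look at. Sustained opening would also show as ordinary blinking in the frontal channels before cleaning. Occasional lapses would barely move the result.

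You could therefore say that removing visual input accounts for most of the rise in posterior alpha under these conditions, and that closing the eyes in darkness adds little, probably no more than about 1 dB. The 3 dB contrast covers removal of both the light and the screen being fixated, so describe it as an effect of visual stimulation. In a lit room, eye closure would be expected to raise alpha largely by cutting off that input. Report peak frequency separately, since these figures concern power. For alpha power, either dark block would provide much the same baseline.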